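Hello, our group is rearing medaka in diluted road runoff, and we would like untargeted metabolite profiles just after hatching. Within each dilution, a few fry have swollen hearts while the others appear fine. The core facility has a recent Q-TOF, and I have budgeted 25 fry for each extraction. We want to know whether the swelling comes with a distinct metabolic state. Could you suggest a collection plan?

Before committing 25 fry to a tube, find out whether one is enough. Mixing swollen and unaffected fish would average away the contrast you care about, possibly for no extra coverage. With zebrafish larvae on a sensitive Q-TOF, a single animal can match ten in filtered feature count. Experience varies between labs, however, and medaka need their own check.

Prepare replicate tubes of one, two and ten spare fry. Freeze-dry them, bead-mill in 500 µL of 80% isopropanol and spin. Inject 20 µL for reversed-phase and 4 µL for HILIC, in both polarities. Count only features that exceed blanks, follow dilution and repeat acceptably, and look for your priority metabolites.

If singles hold up, rear the fish in separate wells, record each one's swelling and freeze it alone. Profile 8–12 per treatment, covering both appearances, with sibling controls. Combine only leftover controls, diluted to one fish equivalent, as your technical reference.

Then color a principal component plot by swelling score to see whether affected fry separate from equally exposed neighbors.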